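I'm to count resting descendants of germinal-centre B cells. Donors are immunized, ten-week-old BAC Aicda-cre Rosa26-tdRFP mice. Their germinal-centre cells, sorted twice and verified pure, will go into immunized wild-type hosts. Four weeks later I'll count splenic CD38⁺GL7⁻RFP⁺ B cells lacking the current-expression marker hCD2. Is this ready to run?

I'm letting a label define a population, which inflates counts whenever other cells share it. A zebrafish pacemaker reporter misleads in that way by also lighting up the heart's outer covering.

With this driver, the extra cells would be naive B cells labelled during development. They can dominate the mature labelled gate in young unimmunized mice, although reports are mixed and anyone using intact animals should check transitional cells for background.

But that requires developing or naive B cells that carry the transgenes. My hosts have neither Cre nor reporter, and they receive only germinal-centre cells. Every red cell therefore has the history I want to trace. I'll book the transfers and count with the gate as written.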